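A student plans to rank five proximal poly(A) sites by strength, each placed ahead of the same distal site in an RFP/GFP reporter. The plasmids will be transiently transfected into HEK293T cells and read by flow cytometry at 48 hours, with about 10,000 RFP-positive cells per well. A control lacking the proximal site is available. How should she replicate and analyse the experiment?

**Model answer:** A plasmid is representing a chromosomal process, and such proxies can understate contrasts between cell backgrounds. For unknown reasons, transient poly(A) reporters can make different lines seem alike, which is grounds for integrating them when lines are compared. That problem needs at least two lines, however. All five sites will be read in HEK293T, and transient transfection is adequate for ranking strengths within one line.

She should transfect as planned, running all five constructs and the control together on three separate days. For each well, she should calculate median log2(RFP/GFP) in RFP-positive cells and subtract that day's control. The replicates are the independent transfections, rather than the individual cells. She should then rank the sites by mean corrected value, with the highest being strongest.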